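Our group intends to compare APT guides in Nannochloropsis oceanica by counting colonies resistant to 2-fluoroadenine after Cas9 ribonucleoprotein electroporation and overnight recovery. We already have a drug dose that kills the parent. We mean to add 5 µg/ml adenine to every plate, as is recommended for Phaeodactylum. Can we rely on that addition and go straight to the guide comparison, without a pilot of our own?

No. The large gain from adenine is known in one Phaeodactylum strain, and its cause is unsettled, so it cannot be assumed for another alga.

Consider what makes up a count. With E edited cells and U unedited cells on a plate,

expected colonies = E × s + U × b,

where s and b are their respective chances of forming a colony. Adenine could change either chance. Omitting it risks a tiny s, which makes good guides look inactive, but supplemented plates alone cannot reveal what it contributes.

Splitting one transformation equally between drug plates with and without 5 µg/ml adenine holds E and U constant. Splitting a guide-free sample the same way sets E to zero and exposes b. When those controls are clear and sequencing of several colonies confirms APT edits,

s with adenine / s without ≈ colonies with adenine / colonies without.

Run that pilot first. If controls grow, review the drug batch and plating density. If the counts match, adenine is optional. If it clearly raises the edited yield, use it for every guide.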